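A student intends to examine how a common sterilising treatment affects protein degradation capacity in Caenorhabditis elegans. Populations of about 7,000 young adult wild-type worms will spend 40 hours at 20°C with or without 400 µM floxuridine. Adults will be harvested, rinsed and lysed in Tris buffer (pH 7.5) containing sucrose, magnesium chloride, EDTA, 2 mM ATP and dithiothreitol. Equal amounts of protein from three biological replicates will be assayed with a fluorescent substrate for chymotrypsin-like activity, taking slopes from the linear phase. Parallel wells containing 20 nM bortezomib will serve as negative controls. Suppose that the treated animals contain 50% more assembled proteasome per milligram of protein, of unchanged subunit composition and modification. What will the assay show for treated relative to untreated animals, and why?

The proteasome's chymotrypsin-like activity resides in the β5 subunits of its 20S core. These cleave a short peptide substrate, typically Suc-LLVY-AMC, releasing a fluorescent group. The peptide needs neither ubiquitination nor unfolding, so with ample substrate the slope of the linear phase is proportional to the number of active proteasomes multiplied by the activity of each. ATP, magnesium and sucrose help keep 26S complexes intact during lysis, while dithiothreitol limits oxidation. Bortezomib inhibits β5, so the signal it removes identifies proteasomal cleavage.

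One might wonder whether sterilisation distorts the comparison, since untreated adults carry developing embryos and floxuridine changes what contributes to the total protein. That could help explain why proteasome content differs, but it cannot change the prediction. The 50% increase is already expressed per milligram of protein, and the wells receive equal amounts of protein. With subunit composition and modification unchanged, and both groups lysed in the same buffer, each complex should also work at the same rate.

The treated lysates should therefore give a proteasome-dependent slope about 1.5 times that of the untreated lysates. For example, if untreated samples yield 100 fluorescence units per minute after background correction, treated samples should yield about 150, with some scatter among the three replicates. The bortezomib wells should show much lower slopes in both groups. Any shared background from other peptidases would make the raw ratio slightly smaller, which is why those slopes are subtracted.

The assay will thus show roughly 50% more chymotrypsin-like activity per milligram in floxuridine-treated worms, because their extracts contain more proteasomes of the same individual activity.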